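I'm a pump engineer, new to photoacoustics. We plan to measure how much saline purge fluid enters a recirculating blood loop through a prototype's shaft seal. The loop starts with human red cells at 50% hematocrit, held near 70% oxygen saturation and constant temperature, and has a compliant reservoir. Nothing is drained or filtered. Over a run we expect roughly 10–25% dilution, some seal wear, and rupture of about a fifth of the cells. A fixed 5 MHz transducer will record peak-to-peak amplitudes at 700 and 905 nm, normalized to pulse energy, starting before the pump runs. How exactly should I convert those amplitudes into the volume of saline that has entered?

The tempting conversion assumes that amplitude tracks hemoglobin concentration, so the added volume equals the starting volume times the quantity (initial amplitude divided by current amplitude, minus one). Your loop conserves hemoglobin even when cells burst, so the bookkeeping is sound. Steady temperature and saturation remove two common sources of drift, and saline absorbs little at either wavelength.

But the cells do more than hold hemoglobin. They scatter light strongly, so rupturing a fifth of them changes the light distribution in the blood. At 5 MHz you cannot resolve individual cells, and peak-to-peak amplitude depends on that distribution and the boundaries of the illuminated region. Dilution also changes scattering and the efficiency of converting heat into pressure. Pulse energy normalization corrects none of this.

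Then there is the seal, which sheds material into an unfiltered loop. If it has a carbon or other dark face, the debris will absorb at both wavelengths, adding signal that could hide dilution. Could the second wavelength rescue you? It might separate blood from one known contaminant, but you have dilution, rupture and wear to determine from two numbers. Since 10% added volume lowers concentration by only about 9%, modest optical errors become large leakage errors.

I am therefore fairly confident that no conversion of these amplitudes alone will be trustworthy, although I cannot predict the net bias. Measure total hemoglobin in small, well mixed samples instead, using a laboratory assay that lyses all the cells. Saline volume then equals starting loop volume times (initial hemoglobin divided by current hemoglobin, minus one). For example, a fall from 16 to 13.3 g/dL in one litre means about 200 mL entered.

Spin out debris after complete lysis and before reading absorbance, and check the result against the purge bag's weight loss, allowing for any purge return flow.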